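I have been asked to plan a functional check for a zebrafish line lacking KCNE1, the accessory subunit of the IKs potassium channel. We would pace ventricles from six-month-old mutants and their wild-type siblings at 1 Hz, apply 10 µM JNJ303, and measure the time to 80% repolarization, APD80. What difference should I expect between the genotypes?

The tempting prediction is that only the siblings will respond. But that makes a drug response stand for the presence of one protein. If an inhibitor touches anything else that feeds the measurement, the response can outlive its supposed target. Aminooxyacetate is a useful reminder. Intended to stop bacteria making hydrogen sulfide, it can increase the gas, probably because it also inhibits enzymes that consume it.

Here, any other current shaping the action potential could keep the mutants responsive, and we might discard a good line as an incomplete knockout.

There is a specific reason to expect that. JNJ303 has an IC50 above 100 µM on zebrafish Kv7.1/KCNE1, so the roughly 15% prolongation it causes at 10 µM is probably off-target. My prediction, still untested, is a similar response in both genotypes.

I will confirm the knockout molecularly. Before attributing any drug effect to IKs, I will require a longer APD80 − APD25, meaning slower late repolarization, and a stronger response after blocking IKr with 10 µM E4031 for 30 minutes. JNJ303 shows neither detectably. Chromanol 293B is a better probe of the current, but it cannot certify this knockout, because it also blocks Kv7.1 without KCNE1.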